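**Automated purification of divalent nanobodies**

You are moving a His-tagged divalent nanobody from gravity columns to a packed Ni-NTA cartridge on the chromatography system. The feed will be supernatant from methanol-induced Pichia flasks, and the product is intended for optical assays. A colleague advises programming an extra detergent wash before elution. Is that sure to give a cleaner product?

Yes, for pigment removal, provided the detergent is lauryldimethylamine N-oxide (LDAO). Without it, these nanobodies can elute yellow despite a clean gel. With it, they elute colorless with no noticeable loss, and pumping the buffers leaves the chemistry unchanged.

1. Base every solution on 20 mM Tris, 150 mM NaCl, pH 8.0, so that only the additives change.
2. After loading, program 20 column volumes with 20 mM imidazole to remove weakly bound proteins. Pigment stays behind.
3. Program 20 volumes with 1% LDAO to strip the pigment. Do not substitute high salt or Triton X-100, which fail in practice.
4. Rinse with 30 volumes of buffer to flush out detergent. How much lingers is unknown, so quantify it for sensitive assays.
5. Elute with 300 mM imidazole and scan 350–500 nm against elution buffer, because a 280 nm trace cannot distinguish pigment from protein.
6. Verify antigen binding, since its survival has been demonstrated for only one fusion. When it passes, save the program as this construct's default.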